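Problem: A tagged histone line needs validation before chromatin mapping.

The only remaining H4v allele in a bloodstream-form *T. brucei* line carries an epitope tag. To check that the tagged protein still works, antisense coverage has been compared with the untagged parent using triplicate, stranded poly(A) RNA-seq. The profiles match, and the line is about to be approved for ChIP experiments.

Explanation: A nonfunctional H4v could give the same result. Its loss barely alters poly(A) libraries, although antisense climbs by roughly 1.6- to 2-fold throughout transcription units in rRNA-depleted libraries.

Remedy: Use the remaining RNA to make stranded, random-primed, depleted libraries. Process an H4v knockout alongside if one is available, because the expected size is approximate and the control shows what failure looks like in your hands.

Count each strand in 5 kb windows moved along by 1 kb, convert to reads per million mapped reads, and plot tagged over parental signal within each preparation. Never normalize to unit interiors or overall antisense, as either removes the increase being sought. Check that sense coverage is unchanged.

Acceptance: The tag passes this check if its depleted profile follows the parent while the knockout rises. Record the poly(A) result as well. It covers local peaks of the kind caused by base J loss, which depletion misses, probably because it brings along 10–100 times more baseline antisense.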